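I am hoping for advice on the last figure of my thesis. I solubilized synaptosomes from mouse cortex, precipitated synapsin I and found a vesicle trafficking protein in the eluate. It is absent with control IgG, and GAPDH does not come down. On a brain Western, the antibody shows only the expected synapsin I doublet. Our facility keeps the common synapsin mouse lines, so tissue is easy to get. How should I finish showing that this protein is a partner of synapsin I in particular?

The experiment you most need is the same pulldown from synapsin I knockout cortex. Your controls exclude general stickiness and carryover, but both would pass if the antibody also captured synapsin II with the trafficking protein attached. The clean Western does not exclude this, because antibodies can treat folded and denatured proteins differently.

1. Compare the antibody's target region across synapsins I, II and III. Obtain a selective detection antibody for each plausible cross-reactor.
2. Prepare synaptosomes from knockout mice and wild-type littermates. Keep protein amount, detergent, antibody and washes identical, with an input sample and an IgG control for each genotype.
3. Blot every lane for the trafficking protein, synapsin I and the relatives, using duplicate membranes wherever bands overlap. Include a relative even if it is undetectable in the input, since precipitation can enrich a scarce protein.
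4. Compare the relatives between the two inputs. Any increase in the knockout could exaggerate the cross-capture that occurs in normal brain.

Finding synapsin II in the wild-type pulldown will not decide anything by itself. Synapsins form mixed oligomers, so it could simply be attached to synapsin I. Only complete removal of the bait separates that route from direct capture.

If the relatives and your protein drop out of the knockout pulldown while remaining in its input, you can write that recovery depends on synapsin I. If a relative and your protein both stay above IgG, the antibody cross-reacts. Synapsin I might still be a partner, but the thesis should call the assignment unresolved.

To resolve it, switch to an antibody that passes the knockout IP, or pull down each tagged synapsin separately at comparable expression. Precipitating the trafficking protein and blotting for each synapsin adds a further check. None of this demonstrates direct binding. There is also little evidence on how often antibodies fail in this way, so let the knockout tell you about yours.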